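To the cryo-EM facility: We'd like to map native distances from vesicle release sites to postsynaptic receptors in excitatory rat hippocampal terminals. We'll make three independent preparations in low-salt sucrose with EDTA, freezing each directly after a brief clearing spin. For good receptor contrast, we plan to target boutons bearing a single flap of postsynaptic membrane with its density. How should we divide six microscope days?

Reply: We often have to query biological replication, but your three independent preparations provide it.

The schedule depends more on the fact that your distance crosses a junction with one side torn away. Each face of such a junction can keep its own organization while the two move apart, so sharp molecular detail is no assurance about measurements between them.

Your release sites are on one face and your receptors on the other. Six days spent entirely on flaps could overstate their separation and leave you no means of finding out.

Clefts at these open patches can be roughly 40 nm wide, about 30% more than the 31 nm of intact synapses, even where the density looks undisturbed. Terminals with a sealed postsynaptic compartment keep to about 32 nm. This rests on little evidence and may depend on the protocol, so measure it in your own material.

We suggest a day and a half per preparation, shared between open and sealed terminals from the same 800 g, 10-minute supernatant. Confirm each class in the reconstructed volume and analyze them apart. Reserve the remaining day and a half for intact cultured synapses. Use the flaps for receptor averaging and arrangement, and take distances across the cleft from the intact synapses and, if they match, the sealed terminals.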